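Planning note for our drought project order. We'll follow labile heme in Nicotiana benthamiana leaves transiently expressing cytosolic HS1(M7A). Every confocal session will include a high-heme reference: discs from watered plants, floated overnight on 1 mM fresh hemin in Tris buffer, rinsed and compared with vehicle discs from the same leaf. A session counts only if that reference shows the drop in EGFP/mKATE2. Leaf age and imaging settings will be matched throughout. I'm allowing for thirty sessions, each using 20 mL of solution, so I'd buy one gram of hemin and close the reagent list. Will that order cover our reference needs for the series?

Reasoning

How much hemin goes into the dishes? Thirty sessions at 20 mL make 600 mL. At 1 mM and about 652 g/mol, that is roughly 0.39 g. One gram leaves room for weighing losses and repeats.

But how much reaches the sensor? Hemin dissolves poorly near neutral pH and tends to aggregate. A fresh alkaline stock helps with dissolving it, so that worries me little. Next it meets a floating disc with a waxy cuticle and air spaces that do not readily flood. It can enter at the cut edge, but it is sticky, and I expect walls and damaged cells to hold much of it. What remains must cross the plasma membrane. Inside, proteins can bind it and heme oxygenase can degrade it. A millimolar bath could therefore leave cytosolic labile heme almost unchanged in the intact cells being imaged, though findings on this vary from lab to lab.

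Would a small rise be enough? I can't count on that. The M7A variant binds heme more weakly than the original sensor. That makes saturation at rest less likely, but it still needs a real increase in the cytosol. Matched leaves and settings reduce noise without improving delivery.

What happens if the ratio stays put? Every session fails your rule, even with a working sensor. More hemin would not fix that.

So the gram covers the volume, but I would keep the reagent list open. I think a weak or absent response is a substantial risk, though not a certainty. Add 5-aminolevulinic acid, a small precursor that leaves take up readily and can turn into heme internally. Then run one pilot comparing it with hemin and vehicle, imaging away from the cut edges. Do that incubation in darkness, since the precursor also builds up photosensitizing tetrapyrroles. Let a treatment decide which sessions count only once it gives a reproducible drop in healthy cells.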